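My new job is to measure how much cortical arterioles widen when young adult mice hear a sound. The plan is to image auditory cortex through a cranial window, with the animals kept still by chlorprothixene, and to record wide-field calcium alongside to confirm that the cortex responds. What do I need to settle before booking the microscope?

I need to settle the sedation first. Chlorprothixene can severely diminish sound-evoked dilation while wide-field calcium looks normal, so my calcium check could mislead me. The evidence amounts to example recordings, and labs get differing results. I'll therefore measure resting diameter and dilation in the same arterioles of a few mice awake, sedated and under 1% isoflurane, on separate days. For normal coupling, I'll image awake. If that's impossible and only chlorprothixene blunts dilation, I'll use about 1% isoflurane, expecting larger, later responses than in awake mice.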